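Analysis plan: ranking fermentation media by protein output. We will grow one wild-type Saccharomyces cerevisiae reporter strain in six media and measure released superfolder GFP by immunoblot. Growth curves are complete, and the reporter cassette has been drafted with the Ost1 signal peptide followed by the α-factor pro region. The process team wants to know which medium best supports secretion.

Before ranking media, we will fuse GFP directly to Ost1, since differences in vacuolar loss could distort the ranking. The pro region mainly rescues this GFP's posttranslational entry into the endoplasmic reticulum (ER), which cotranslational Ost1 makes unnecessary. Although the drafted hybrid accelerates ER export and suits Pichia pastoris, here it yields less and loses more through the sorting receptor Vps10.

Because laboratories report mixed outcomes, we will first blot cells and medium for both designs. Any other product will require comparing yield and processing with Ost1 alone, the hybrid and the complete α-factor leader.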